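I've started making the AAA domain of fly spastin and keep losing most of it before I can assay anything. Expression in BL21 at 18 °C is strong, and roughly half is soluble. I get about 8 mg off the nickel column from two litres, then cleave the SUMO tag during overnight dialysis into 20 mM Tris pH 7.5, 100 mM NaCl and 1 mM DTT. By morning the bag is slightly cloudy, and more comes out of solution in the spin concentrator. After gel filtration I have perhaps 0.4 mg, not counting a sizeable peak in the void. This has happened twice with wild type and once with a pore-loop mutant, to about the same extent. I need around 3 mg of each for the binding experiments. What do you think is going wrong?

Most likely 100 mM NaCl is too little to keep spastin soluble once SUMO comes off. I'd use HEPES pH 7.5, 300 mM salt, 10% glycerol, 5 mM magnesium and 1 mM TCEP throughout. Desalt, then cleave cold for two hours at about 1 mg/mL.

The empty nucleotide pocket may also destabilise it. Cleave small aliquots at 100, 300 and 500 mM salt, with and without 1 mM ADP, including uncut controls. Spin next morning and compare supernatants on a gel. If you adopt ADP, check binding with both proteins purified with and without it, since its effects may persist after you add ATP.

Concentrators compound the problem, so mix between five-minute spins, and do two gel filtration runs rather than concentrating hard. Lower the salt only when diluting into the assay.

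If only uncut protein survives, keep SUMO on and include a SUMO-only binding control.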